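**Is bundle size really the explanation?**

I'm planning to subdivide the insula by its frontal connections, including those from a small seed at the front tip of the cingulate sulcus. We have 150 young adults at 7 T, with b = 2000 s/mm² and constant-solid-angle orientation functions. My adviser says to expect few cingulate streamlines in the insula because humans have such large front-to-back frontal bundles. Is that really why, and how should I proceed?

**Best answer:** Bundle size is only a possibility. Front-to-back orientations do dominate deep frontal white matter and block lateral tracking, but limited angular resolution might also explain that dominance.

Track normally first. If the route is missing, align subjects, divide each direction's amplitude in each voxel of that region by its across-subject standard deviation, and retrack with identical settings. This usually recovers it, although the added streamlines aren't proven to follow axons. Reweight only for routes supported by macaque tracing, as this one is, and report your subdivision both with and without correction.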